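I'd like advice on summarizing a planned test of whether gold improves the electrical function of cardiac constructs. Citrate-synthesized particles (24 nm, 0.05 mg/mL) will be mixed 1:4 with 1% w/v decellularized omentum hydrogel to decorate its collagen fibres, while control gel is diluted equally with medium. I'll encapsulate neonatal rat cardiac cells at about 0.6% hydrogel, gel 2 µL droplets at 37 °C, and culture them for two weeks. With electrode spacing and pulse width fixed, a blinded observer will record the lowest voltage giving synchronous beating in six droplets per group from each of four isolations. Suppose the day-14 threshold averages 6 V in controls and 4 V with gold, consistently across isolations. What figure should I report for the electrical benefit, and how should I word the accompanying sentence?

The measured quantity is the excitation threshold of a whole construct, so the first question is what else separates the two groups. Particles bound to collagen could alter stiffness or compaction, which could influence cell maturation and hence threshold. However, the mixture contains only 0.01 mg/mL gold against 8 mg/mL matrix, roughly 0.1% of the matrix mass and less than a millionth of the volume. Substantial reinforcement is unlikely at that loading. Even if gold acted through fibre assembly or cell adhesion, the lower threshold would still be a functional benefit of adding it. Mechanics would confound only a claim that gold works by conducting current, which this assay does not test and which such sparse particles, far too few to form a continuous network, would not readily support.

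The diluents also differ, since one gel receives citrate suspension and the other receives medium. Equal dilution matches the matrix concentration, but it does not match salts during gelation. That difference is modest, and a 2 µL droplet equilibrates with culture medium within tens of minutes. A small lasting change in fibre structure is possible, but is unlikely to explain a one-third fall in threshold two weeks later. A particle-free supernatant control would isolate it if needed.

The figure to report is a 2 V reduction, or about 33% relative to control, with a confidence interval calculated from the four paired isolation means. Electrode spacing and pulse width should accompany it, because absolute voltage depends on the apparatus. A suitable sentence is: "At day 14, constructs made with gold nanoparticle-decorated omentum hydrogel beat synchronously at a lower stimulation threshold than particle-free controls (4 V versus 6 V, a 33% reduction; four independent isolations, six droplets per group in each), indicating improved excitability under field stimulation."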